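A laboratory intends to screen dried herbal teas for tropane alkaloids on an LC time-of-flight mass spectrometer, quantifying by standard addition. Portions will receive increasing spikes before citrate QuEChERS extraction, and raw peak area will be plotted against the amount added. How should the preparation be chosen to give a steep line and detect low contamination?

In the linear range, area = kR(S + fN). Here k is response including suppression, R is preparation recovery, S is the spike, N is native alkaloid, and f is the fraction released from tissue.

The slope is therefore kR. Equal volumes of water and acetonitrile give smaller spike peaks in such tea than acetonitrile alone, so customary wetting flattens the line, whichever factor falls. Because f is absent from the slope, spikes cannot measure release. Compare both extractions on naturally contaminated tea as well. Start dry, and introduce water only if that comparison warrants it.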